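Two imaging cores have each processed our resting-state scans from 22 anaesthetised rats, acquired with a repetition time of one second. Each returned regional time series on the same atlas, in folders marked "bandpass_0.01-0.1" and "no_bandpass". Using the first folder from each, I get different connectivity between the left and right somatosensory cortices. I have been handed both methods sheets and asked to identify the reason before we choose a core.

A folder name doesn't prove that a filter ran. In the human ABIDE release, NIAK's supposedly filtered series simply equal its unfiltered ones. Before ranking anything on those sheets, I'll subtract each core's two versions, rat by rat. A maximum absolute difference of zero exposes an inactive option, and the spectra will show whether power really drops above 0.1 Hz.

If filtering differs, I'll filter both unfiltered sets identically and compare each rat's gap in arctanh(r) before and after, since human effect sizes may not transfer. Whatever remains needs testing one setting at a time.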